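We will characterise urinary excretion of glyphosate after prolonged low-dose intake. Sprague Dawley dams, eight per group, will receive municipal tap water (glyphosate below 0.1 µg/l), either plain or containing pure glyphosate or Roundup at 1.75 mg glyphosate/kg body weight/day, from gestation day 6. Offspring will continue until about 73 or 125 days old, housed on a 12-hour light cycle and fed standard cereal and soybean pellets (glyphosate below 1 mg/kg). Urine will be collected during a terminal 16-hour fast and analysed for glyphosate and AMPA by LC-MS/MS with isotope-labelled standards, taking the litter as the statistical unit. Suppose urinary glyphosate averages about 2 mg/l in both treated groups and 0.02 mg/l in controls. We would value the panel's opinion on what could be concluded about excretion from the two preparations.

Your rats take in glyphosate with each drink, mostly at night. A minority is absorbed and cleared largely unchanged by the kidneys over hours, while the rest leaves in faeces. They also get a little from their pellets, which could in principle blur the comparison. However, eating roughly 50 to 100 g/kg daily supplies under 0.1 mg/kg, at most about 6% of the dose, and tap water adds almost nothing. Background would need to approach the dose to matter, and your controls sit at only 1% of treated levels.

Once food is removed, the rats drink differently and their urine volume changes. If dosed water is withdrawn too, excretion falls during collection. This could shift the absolute concentration considerably, but sixteen hours still captures recently absorbed glyphosate, and both groups undergo the same fast. It would distort the comparison only if Roundup appreciably changed drinking or urine output, which intake records and urine volumes will show.

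You could reasonably conclude that both preparations give similar urinary glyphosate concentrations, about a hundred times background, with no evident effect of the formulation at this dose. Report the ratio with its confidence interval and the amount excreted per kilogram. These values describe a fasted 16-hour collection and do not by themselves give the fraction absorbed.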